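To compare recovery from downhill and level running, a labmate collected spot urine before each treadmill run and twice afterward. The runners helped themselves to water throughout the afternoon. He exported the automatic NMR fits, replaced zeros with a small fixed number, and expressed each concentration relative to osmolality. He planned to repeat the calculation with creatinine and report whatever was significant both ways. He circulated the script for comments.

The script never asks whether a concentration falls when the urine is diluted, and both calculations depend on that. Imagine a runner going from 750 to 150 mOsm/kg. Your fixed number grows fivefold after division, as does any steady background. Unequal drinking after the two runs would then look like an effect of gradient. Creatinine dilutes too, so it can confirm the very same artifact.

Please begin with the spectra from the wateriest afternoon samples, because the software can return a concentration where there is only noise. Verify assignments and fits, then tabulate how many results miss the quantification limit for each run and sampling time. A metabolite that is largely unmeasurable in some groups should be removed or confined to comparisons among the others. If just a handful of readings miss the limit, keep them as measured and mark them. Undo the zero replacement and use a censored model for true nondetects.

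The other essential addition is a graph of raw concentration versus osmolality for every compound, with both axes logarithmic. You are looking for a slope close to one. A tight horizontal band argues against dividing. Draw the groups separately as well, since a compound released just as the runners rehydrate can look flat when pooled. There is no tested pass mark, so take assay precision and the slope's confidence interval into account.

Move compounds that ignore dilution out of the normalized table, with a note explaining each, and study them undivided if they interest you. For those left, µmol/L divided by mOsm/kg gives roughly µmol/mOsm, which you can log and model.

Last, overlay each hit on 1/osmolality and reopen any that match. Complete timed collections would have allowed a comparison of excretion, calculated as concentration times volume, but your spot samples do not, and the report should say so.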